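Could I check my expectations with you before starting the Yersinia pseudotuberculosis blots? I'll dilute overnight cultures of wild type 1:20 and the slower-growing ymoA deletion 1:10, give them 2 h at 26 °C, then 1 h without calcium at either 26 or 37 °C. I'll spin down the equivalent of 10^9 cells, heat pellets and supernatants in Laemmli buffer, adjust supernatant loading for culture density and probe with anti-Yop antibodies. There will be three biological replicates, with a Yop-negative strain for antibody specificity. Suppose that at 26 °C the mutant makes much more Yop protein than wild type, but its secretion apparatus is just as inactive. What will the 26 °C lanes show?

Let's follow a mutant cell through the morning. It leaves stationary phase, grows for two hours at 26 °C and then loses its calcium. In an ordinary warm culture that would trigger secretion, but we have stipulated that the apparatus stays inactive at 26 °C. The cell therefore keeps its extra Yops inside. A few minutes of spinning won't change that, and hot Laemmli buffer ends any response.

Could it break open and imitate secretion? The mutant grows slowly and calcium removal can stress the envelope, so we should size this up. If roughly 1% of cells lyse, the supernatant holds about a hundredth of the pellet's Yop. For comparable bands at equal cell equivalents, we would need tens of percent to lyse. Slow growth doesn't imply that, and an hour without calcium is a routine condition that Yersinia survives well. We are also loading unconcentrated supernatant, so each lane represents only a small volume of culture. At most we would expect a trace on a long exposure, which a cytoplasmic marker such as RNA polymerase could identify as leakage.

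What about the cell's history? The 1:10 inoculum brings twice as much overnight medium, and the mutant may resume growth later. But any Yop in that medium is diluted tenfold, and matching cell numbers deals with the density difference. Neither should create or erase a large difference in production.

So at 26 °C we expect strong Yop bands in the mutant pellet, weak or absent bands in the wild-type pellet, and essentially empty supernatant lanes for both. The Yop-negative strain should lack the specific bands, while the 37 °C supernatants should show that we can detect secretion. We would read this as derepressed Yop synthesis without export.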